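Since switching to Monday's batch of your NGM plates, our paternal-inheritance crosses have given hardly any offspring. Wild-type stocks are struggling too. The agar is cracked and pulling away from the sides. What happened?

It sounds as though Monday's plates dried out, and I'm sorry they cost you crosses. Cracked, shrinking agar means water loss, which concentrates the salts and would affect wild type too. Overlong drying, thin pours or unsealed storage are the likeliest reasons.

1. Set that batch aside and move your stocks to a good one, rinsing worms off with M9 if needed.
2. Pour replacements at about 10 mL per 6 cm plate, dry them with lids on for one or two days, and store them sealed at 4 °C.
3. Restart crosses after two or three well-fed generations, since parental stress could confound inheritance results, and exclude the affected runs.

If good plates also crack within days, check the incubator's temperature and airflow, and keep them boxed with a damp towel.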